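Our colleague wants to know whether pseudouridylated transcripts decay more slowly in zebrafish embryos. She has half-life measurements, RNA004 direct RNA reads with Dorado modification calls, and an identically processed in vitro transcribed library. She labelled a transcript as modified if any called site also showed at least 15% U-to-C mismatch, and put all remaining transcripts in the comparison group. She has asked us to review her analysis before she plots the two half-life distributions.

Real pseudouridines often produce almost no mismatch on RNA004. Her comparison group therefore probably contains modified transcripts, which could hide a stability difference.

She should regroup without mismatch, excluding variants and C calls. At sites with at least 20 reference-matching, classified reads, she should subtract the unmodified library's false-positive rate for the centred 9-mer from Dorado's modified fraction, and keep scores reaching 20%. Poorly covered transcripts remain unassigned, and only independently supported sites merit high confidence.

Because labs' findings conflict, she should test several contexts with modified and unmodified oligonucleotides.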